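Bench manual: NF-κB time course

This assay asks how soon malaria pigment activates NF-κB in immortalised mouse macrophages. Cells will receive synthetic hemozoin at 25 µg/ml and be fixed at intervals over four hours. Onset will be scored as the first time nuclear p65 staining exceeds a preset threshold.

1. Make crystals by gradual, stirred acidification. Hurried addition produces nanocrystals, which are stronger by weight than parasite-sized synthetic crystals in a mouse macrophage line. If that holds for your p65 signal, it could cross the threshold sooner.
2. Verify lengths of 0.8–1.0 µm by scanning electron microscopy, because infrared bands miss the difference.
3. Run natural pigment alongside at equal heme. It can be more active than acid-precipitated material that nobody has sized, so errors could run either way.
4. Continue with synthetic crystals if the curves coincide. If they separate, report both and take onset from natural pigment.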